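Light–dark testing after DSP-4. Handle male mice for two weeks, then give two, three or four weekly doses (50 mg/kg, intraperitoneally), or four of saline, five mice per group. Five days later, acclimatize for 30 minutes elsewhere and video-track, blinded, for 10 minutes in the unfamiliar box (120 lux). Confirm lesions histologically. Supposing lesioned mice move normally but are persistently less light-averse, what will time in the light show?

Time in the light reflects the balance between exploring and avoiding a bright, exposed space. Since we are assuming normal movement, sluggish mice stranded on one side won't distort it, and weaker aversion should shift that balance toward the light.

We should consider whether habituation could blur the difference over ten minutes. Controls may venture out more as the box becomes familiar, so an effect confined to the first two minutes would be diluted roughly fivefold in the session percentage. But our supposed effect persists, so it keeps adding seconds throughout. To erase it, controls would have to overtake the lesioned mice later, or lose their dark preference almost immediately. Neither is likely on a first exposure, since 120 lux is moderate but still contrasts clearly with a dark shelter. Plotting two-minute bins would show any narrowing, while the ten-minute total remains a sound main measure.

We therefore expect DSP-4 mice to spend more time in the light than saline controls, although they may still prefer the dark overall. We shouldn't necessarily expect a staircase across two, three and four doses, because a single 50 mg/kg dose already damages much of the locus coeruleus projection, so the treated groups may look alike.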